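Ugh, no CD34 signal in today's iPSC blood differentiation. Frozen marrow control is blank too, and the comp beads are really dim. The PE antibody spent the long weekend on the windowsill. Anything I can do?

The PE has almost certainly been ruined by light and warmth. Dim beads and blank marrow point to the reagent, so today's result says nothing about your differentiation. That vial can't be revived, but you can probably save the run.

1. Borrow another CD34 that recognises your species, in any colour that fits, and order a replacement. Adding more of the old one won't give trustworthy numbers.
2. Stain beads with any healthy PE antibody. If they're bright, the vial is the culprit. If they're dim too, try fresh beads, then check the PE settings and run instrument QC.
3. Restain unstained spare cells if possible, since bleached antibody may still occupy CD34. For cells already stained, a fluorescent secondary against the antibody's host species may recover a rough signal, provided it won't bind others in your panel. Try it on marrow first.
4. If you can't get antibody today, feed any remaining wells and freeze some of today's harvest in 10% DMSO with serum, so you keep this time point. Thawing can shift the percentages, so compare it with other frozen samples.
5. Put some cells into methylcellulose if you have it, for an antibody-independent progenitor readout.

When the new vial arrives, titrate it on marrow, redo compensation and keep it dark at 4°C, never frozen.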